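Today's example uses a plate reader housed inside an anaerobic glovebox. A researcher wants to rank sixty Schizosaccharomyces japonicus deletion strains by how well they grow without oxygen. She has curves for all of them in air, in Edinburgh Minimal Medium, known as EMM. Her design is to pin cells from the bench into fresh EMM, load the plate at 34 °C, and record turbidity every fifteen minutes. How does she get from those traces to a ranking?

She must first find out whether her wild type keeps growing in those wells. Otherwise, she might simply rank how long each strain lasts on lipids it made in air.

The species substitutes hopanoids for sterols, so it needs no sterol supplement. At 37 °C, anaerobic growth in EMM can roughly match aerobic growth. But success with EMM is uneven across laboratories. We do not know why, so do not assume that warming the reader settles it.

Have her prepare a trial plate containing EMM and the rich medium YES, or yeast extract with supplements, both purged of oxygen. She seeds each from a late exponential anaerobic preculture in the matching medium and runs a companion plate in air. She also includes *S. pombe*, which should stall in the glovebox.

Suppose the wild type grows everywhere except anaerobic EMM. Then she moves the screen to YES or buffered, supplemented yeast nitrogen base, both tested options. Once a medium works, she precultures every strain likewise and compares exponential slopes of log turbidity with the wild type's.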